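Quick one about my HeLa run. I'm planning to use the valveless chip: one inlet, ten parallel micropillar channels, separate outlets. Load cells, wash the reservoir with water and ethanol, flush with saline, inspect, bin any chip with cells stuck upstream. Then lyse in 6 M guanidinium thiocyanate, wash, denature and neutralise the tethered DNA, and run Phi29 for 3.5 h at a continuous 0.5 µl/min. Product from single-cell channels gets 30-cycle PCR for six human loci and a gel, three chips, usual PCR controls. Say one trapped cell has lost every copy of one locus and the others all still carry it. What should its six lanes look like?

Phi29 and PCR can only copy sequence that is present, so a band at the deleted locus would need human DNA from somewhere else. The shared inlet is the obvious candidate, because a cell lysing there could feed all ten channels. But you wash that reservoir and discard chips with upstream cells before lysis, which removes that source. The neighbours' chromosomes stay tethered in their own channels, and their products leave by separate outlets. To cross over, DNA would have to travel back against continuous flow, and molecules that large diffuse only a few tenths of a millimetre at most over the whole run. Stray reagent DNA would have to include that particular target, which is unlikely for trace fragments in clean reagents.

The other five loci have template and should amplify, allowing for occasional single-cell dropout. So expect five lanes with bands of the predicted sizes and no specific band in the lane for the lost locus, while the other cells generally show all six.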